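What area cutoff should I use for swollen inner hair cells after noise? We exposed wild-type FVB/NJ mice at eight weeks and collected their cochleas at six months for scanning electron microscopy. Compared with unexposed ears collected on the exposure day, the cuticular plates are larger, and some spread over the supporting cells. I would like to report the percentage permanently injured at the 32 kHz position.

Take your cutoff from unexposed six-month FVB/NJ mice, imaged at the same position and tilt. Without any noise, their plates can enlarge and acquire a small knob by about four months, then overlap supporting cells by six. Your baseline ears would let you blame all of that on the exposure. There is no established size to borrow, and the evidence comes from one colony, so measure your own.

Score area and knobs separately, and revise any rule that condemns many unexposed cells.

For bulges that remain doubtful, cut radial sections for transmission electron microscopy, since outlines alone may not separate the groups. An overhang made of continuous, evenly dense matrix fits normal aging. A fragmented plate, or one shifted to the cell edge beneath a protruding apex, suggests injury.

Finally, calculate the affected fraction separately for plates and hair bundles. If you have brainstem responses, plot both against amplitude loss at 32 kHz, but do not take recovered hearing as proof of unchanged plates.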